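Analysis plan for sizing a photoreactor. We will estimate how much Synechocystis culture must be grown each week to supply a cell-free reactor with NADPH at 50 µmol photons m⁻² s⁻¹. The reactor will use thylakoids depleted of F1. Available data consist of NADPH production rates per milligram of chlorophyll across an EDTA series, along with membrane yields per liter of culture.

Sizing will use rates remeasured after phycobilisomes are restored. EDTA removes these antennae alongside F1, so existing dim-light rates probably show about a one-third gain where a doubling is attainable, inflating the culture requirement.

We will strip with 10 mM EDTA, wash into MgCl₂, and add purified phycobilisomes to stripped and unstripped membranes until rates stop improving. We will accept the stripped rate once it approaches that of reconstituted controls with FCCP. Required chlorophyll equals NADPH demand divided by that rate. Reactor membranes will be reconstituted identically, with culture for antenna purification budgeted separately.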